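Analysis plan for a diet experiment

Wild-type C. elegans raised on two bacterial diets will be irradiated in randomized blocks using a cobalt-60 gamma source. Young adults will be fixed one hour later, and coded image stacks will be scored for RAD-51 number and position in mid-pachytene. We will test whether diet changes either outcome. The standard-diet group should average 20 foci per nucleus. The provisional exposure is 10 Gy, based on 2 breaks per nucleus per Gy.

The provisional exposure equates breaks with foci, which overpredicts induced foci about threefold. We expect only 0.7 additional foci per Gy, with totals near 12 at 10 Gy and 25 at 30 Gy. Our starting dose will therefore be (20 − 5)/0.7, or about 21 Gy. Because findings differ between laboratories, we will count foci from 0 to 45 Gy on our source, interpolate and confirm independently. Both diets will receive that dose, preferably no more than 30 Gy, since 60 Gy or more itself redistributes foci along chromosomes.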